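A strong effect in one component looks weak once unaffected components are counted with it. Cas9 editing of a plasmid in zebrafish illustrates this. DNA from whole embryos understates a guide's activity, probably because untouched plasmid in the cytoplasm is extracted along with the edited copies in nuclei.

The Canadian FRAX calculator does something comparable with people. By treating all previous fractures as one category, it merges patients who have had several with those who have had one, and underestimates the former's risk of another.

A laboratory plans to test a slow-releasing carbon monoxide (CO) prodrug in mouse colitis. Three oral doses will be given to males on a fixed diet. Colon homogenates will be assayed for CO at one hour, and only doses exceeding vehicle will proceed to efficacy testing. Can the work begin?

The homogenate merges delivered CO, the counterpart of the edited copies or high-risk patients, with the tissue's own. In lung, effective doses can produce no detectable increase, probably owing to that background. Colon may behave similarly, in which case the screen would eliminate useful doses.

With no established way here to separate or correct for the background, remove the CO requirement before starting. Test tolerability, then pilot each dose against its CO-depleted product in mice with colitis, beginning with about six per group. Advance the lowest tolerated dose that meaningfully improves a prespecified disease score, confirmed by histology. Colon CO should influence selection only if it proves to track that improvement.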